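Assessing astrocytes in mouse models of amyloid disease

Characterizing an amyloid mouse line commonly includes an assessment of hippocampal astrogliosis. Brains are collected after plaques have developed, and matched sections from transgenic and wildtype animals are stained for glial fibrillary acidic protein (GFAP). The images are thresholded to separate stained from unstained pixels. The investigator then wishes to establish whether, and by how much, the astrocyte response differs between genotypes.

Two measures should be reported for every subregion. Total coverage is the percentage of its area above threshold. Clustered coverage is the percentage still covered after small objects are removed from the same mask, with 1400 µm² as a provisional cutoff to validate on pilot images. Both are needed because GFAP may accumulate around plaques yet decline between them, leaving whole-hippocampus coverage below wildtype despite focal gliosis. This reversal is not seen in all laboratories. Investigators should test for it by comparing the two measures and inspecting the masks over their original images.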